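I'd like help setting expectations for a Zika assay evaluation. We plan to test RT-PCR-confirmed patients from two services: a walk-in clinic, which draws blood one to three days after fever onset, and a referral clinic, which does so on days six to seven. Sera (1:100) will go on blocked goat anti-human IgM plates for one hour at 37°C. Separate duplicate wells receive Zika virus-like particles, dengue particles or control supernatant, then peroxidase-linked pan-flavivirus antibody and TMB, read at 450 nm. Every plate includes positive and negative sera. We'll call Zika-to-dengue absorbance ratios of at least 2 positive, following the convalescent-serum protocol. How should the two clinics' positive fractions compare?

The timing of the walk-in samples stands out, because you are applying a convalescent cutoff before most patients have made much IgM. Zika IgM usually starts to become detectable around days four to seven. On days one to three, the Zika and dengue wells will mostly both read near background, giving ratios close to 1 despite a real infection. RT-PCR confirmation does not help, since viral RNA appears before antibody, and your plate controls will pass normally.

The walk-in clinic should therefore have a much lower positive fraction, probably only a small minority. At the referral clinic I would expect a majority to be positive, although some will still fall short because IgM is still rising on days six to seven. The gap will reflect sampling day, and lowering the cutoff would mostly admit noise.

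Report sensitivity by days since onset instead of pooling the clinics. Rely on RT-PCR for early presenters, and collect a second serum about two weeks after onset to evaluate the ELISA in those patients.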